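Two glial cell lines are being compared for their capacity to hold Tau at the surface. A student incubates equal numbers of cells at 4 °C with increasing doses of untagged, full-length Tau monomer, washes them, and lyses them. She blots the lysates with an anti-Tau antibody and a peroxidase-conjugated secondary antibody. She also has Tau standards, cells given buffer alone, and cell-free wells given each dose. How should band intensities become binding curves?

Band intensity reflects whatever survived washing. When Tau carries a bulky N-terminal enzyme during incubation, binding can vanish despite intact repeats, apparently through masking, so one favors C-terminal tagging and compares orientations. Here Tau is untagged, and peroxidase arrives only on the blot, so ordinary subtraction applies.

Within the linear range, each band sums cell-bound, endogenous, and plastic-bound Tau. Convert intensities to amounts using the standards. It follows that bound Tau ≈ sample − buffer-only cells − cell-free well. Plot that amount per cell against dose for each line.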